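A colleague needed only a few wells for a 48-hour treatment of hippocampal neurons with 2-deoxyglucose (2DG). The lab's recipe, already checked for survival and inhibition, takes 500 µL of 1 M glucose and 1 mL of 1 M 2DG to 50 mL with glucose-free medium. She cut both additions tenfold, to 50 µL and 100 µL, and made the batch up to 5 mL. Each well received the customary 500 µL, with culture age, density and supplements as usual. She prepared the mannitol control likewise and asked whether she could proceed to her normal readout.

Review: Cutting both sugars tenfold deserves a second look when it lowers the concentrations around the cells. During long exposures, neurons in 1 mM glucose with 2 mM 2DG can fare much worse than those in 10/20 mM, although the proportion is identical and the inhibitor is scarcer. Tolerance of low glucose without the drug would offer no assurance in that case.

Here, however, the batch volume fell tenfold too. Final concentration equals stock concentration multiplied by added volume and divided by final volume. Glucose is therefore 1,000 mM × 0.05 mL / 5 mL = 10 mM, and 2DG is 1,000 mM × 0.1 mL / 5 mL = 20 mM. Each well also holds its normal volume over its normal number of cells, so the glucose supply per neuron is unchanged.

She has simply made less of the established medium, and no new titration is needed. She should finish the 48 hours, make the routine viability comparison with her mannitol wells, and collect her readout as planned.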